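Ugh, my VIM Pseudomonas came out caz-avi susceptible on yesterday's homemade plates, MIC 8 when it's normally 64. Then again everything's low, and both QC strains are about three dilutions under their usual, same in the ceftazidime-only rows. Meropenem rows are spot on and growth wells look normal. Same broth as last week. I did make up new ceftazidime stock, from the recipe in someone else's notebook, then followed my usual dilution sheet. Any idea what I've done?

Your new ceftazidime stock is probably eight to ten times stronger than your dilution sheet assumes. Everything containing ceftazidime moved together while meropenem held, which clears the broth, inoculum and avibactam.

1. Most likely, the borrowed recipe makes a different concentration. For example, 10 mg/mL used as 1 mg/mL, or 10,240 µg/mL used as 1,280, gives about three dilutions. Compare the recipe with the top line of your sheet, and add a predilution if they differ.
2. If they match, you may have missed an intermediate 1:10 step or slipped on the mass or volume. Recalculate from what you actually weighed and added, and remake the stock if in doubt. A potency correction alone is too small to explain this.

To confirm, run both QC strains against the corrected stock, alongside an old frozen aliquot if you have one. If the paperwork reveals nothing, make fresh stock to your own recipe: volume in mL equals mass in mg times potency in µg/mg, divided by the target in µg/mL. A gradient strip or commercial panel will give you an independent MIC meanwhile.

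Void all of yesterday's ceftazidime and caz-avi results, pull any leftover plates, and relabel the aliquots so nobody else gets caught. Your VIM isolate should be back around 64 on the repeat.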